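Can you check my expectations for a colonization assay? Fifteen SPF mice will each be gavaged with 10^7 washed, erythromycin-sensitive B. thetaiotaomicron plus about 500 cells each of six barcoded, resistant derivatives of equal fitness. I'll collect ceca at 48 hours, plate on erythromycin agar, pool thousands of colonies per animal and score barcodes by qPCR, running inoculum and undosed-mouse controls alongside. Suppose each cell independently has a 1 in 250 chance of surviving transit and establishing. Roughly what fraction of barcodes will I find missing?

A barcode goes missing when none of its cells establishes. With 500 cells each having a 1 in 250 chance, the founders per barcode are approximately Poisson with a mean of two, so the chance of zero is exp(−2), or 0.135.

Could a beneficial mutant take over and erase barcodes that did establish? Forty-eight hours allows only a few tens of generations, and a mutant starts as one cell in a population founded by about 40,000. Even a 10% advantage per generation gives only around a tenfold gain in that time, which is nowhere near a sweep. Meanwhile, each mouse has about 12 tagged founders, so a single founder should typically contribute hundreds of your several thousand colonies and be easy to detect.

You should therefore find about 13.5% of barcodes missing. That is about 0.8 per mouse, or 12 of your 90 barcode–mouse combinations, with a standard deviation of roughly three. Most mice will retain five or all six.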